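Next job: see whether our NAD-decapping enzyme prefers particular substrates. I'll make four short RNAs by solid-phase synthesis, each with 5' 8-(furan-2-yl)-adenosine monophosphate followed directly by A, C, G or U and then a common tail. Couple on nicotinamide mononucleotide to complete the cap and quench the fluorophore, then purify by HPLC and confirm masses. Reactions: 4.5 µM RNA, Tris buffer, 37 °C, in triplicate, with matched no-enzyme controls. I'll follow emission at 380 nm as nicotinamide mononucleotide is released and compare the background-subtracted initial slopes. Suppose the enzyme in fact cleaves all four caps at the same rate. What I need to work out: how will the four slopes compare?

The assay reports cleavage through a change in brightness. Nicotinamide quenches the furyl-adenine in the intact cap, and releasing nicotinamide mononucleotide relieves that quenching. The fluorophore stays on the RNA, though, directly beside the one base I am varying. Emission from fluorescent base analogues usually depends on their neighbours through stacking and photoinduced electron transfer, so the four products are unlikely to be equally bright. The neighbour may also change how well the cap folds and quenches beforehand.

Each initial slope is the cleavage rate multiplied by the difference in fluorescence per micromolar between product and capped RNA. The no-enzyme control removes starting signal and drift, but leaves that multiplier untouched. Triplicates, HPLC and correct masses cannot correct it either. Could the difference be too small to matter? I can't assume so, because neighbour effects on such probes can reach severalfold, as large as the preferences I am looking for. A product with half the fluorescence gain would look like a substrate cleaved at half the rate.

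So the four slopes will probably differ even though the cleavage rates are identical, and they will rank by fluorescence gain. G is a plausible candidate for the shallowest slope because it often quenches nearby fluorophores, but I can't confidently predict the order or spread for this probe.

I need a separate calibration for each RNA. I'll take each to complete decapping, confirm completion by HPLC, and measure the total fluorescence change in the same buffer at 37 °C. The uncapped synthetic precursors at matched concentration provide a cross-check, since they are the expected products. Dividing each slope by its own total change and multiplying by 4.5 µM gives the rate in µM per unit time. Those four rates should agree within error, and only differences surviving this conversion would count as substrate preference.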